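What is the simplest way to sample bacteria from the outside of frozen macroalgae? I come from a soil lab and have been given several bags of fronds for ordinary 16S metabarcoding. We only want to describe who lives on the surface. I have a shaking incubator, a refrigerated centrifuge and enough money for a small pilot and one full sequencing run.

Most people would rub the fronds with a swab and drop it into a soil kit. However, rubbing breaks the alga's outer cells, and bead-beating can carry more of their DNA through, so you pay to sequence chloroplasts.

You can often lose fewer reads by floating the bacteria off, even from frozen material. Put 1.5–5 g of pieces, without holdfasts or growth zones, into sterile phosphate-buffered saline. Include 1% BFR Peroxyvir, since its detergents and enzymes are what loosen the biofilm. After two hours of shaking at 25 °C and 180 rpm, centrifuge gently (300 × g, 15 minutes) and throw away the sediment. Centrifuge the remainder hard (10,000 × g, 10 minutes, 4 °C) and keep this second pellet.

Bead-free GeneJET Genomic is a sensible default. For kelp, inhibitors matter more than yield, so prefer QIAamp Fast DNA Stool.

The evidence is narrow, and green algae may not benefit. Spend your pilot on triplicate washes, swabs and blanks. Then divide your bacterial read target by one minus the chloroplast fraction to size the full run.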